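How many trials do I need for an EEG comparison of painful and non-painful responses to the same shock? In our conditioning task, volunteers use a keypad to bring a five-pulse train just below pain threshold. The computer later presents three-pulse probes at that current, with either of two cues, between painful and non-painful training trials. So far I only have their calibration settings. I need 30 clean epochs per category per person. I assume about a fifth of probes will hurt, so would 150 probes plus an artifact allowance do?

**Best answer:** Measure that fraction first, because non-painful epochs may be your scarce category. A self-chosen current can hurt considerably more once it arrives unpredictably among painful shocks. Despite your lower target and shorter train, roughly three quarters of probes could hurt.

Pilot the actual task with ratings from −50 to +50, where zero is pain threshold. Calibrate to −5 or lower with a neutral cue, then calculate each cue's fraction of probes rated above zero. If the average is well over half, try two pulses or a target of −10. Those fixes are untested, so repeat the pilot and check that the painful training stimulus still hurts.

With painful fraction p and artifact-free fraction k, you need on average N = 30 / [k × min(p, 1 − p)]. That means 60 clean probes at p = 0.5, but 120 at p = 0.75. Add a margin for chance and individual differences.

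Recalibrate between blocks, but check p in each. Repeating the keypad procedure retains the bias, and ratings can climb while rising currents look like habituation.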